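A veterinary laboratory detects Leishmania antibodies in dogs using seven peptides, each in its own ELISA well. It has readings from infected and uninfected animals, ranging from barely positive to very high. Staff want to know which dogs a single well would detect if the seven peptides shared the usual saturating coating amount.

With N equal peptides, a neighbor matches with probability about 1/N. Two-armed binding probably becomes rarer, so even with surplus antigen, a dog's best background-subtracted signal B becomes rB, with r typically below one. Detection requires rB > C, where C is the mixture's own cutoff from uninfected dogs. Thus B must exceed C/r, and moderate responses fail first.

Pool only strong peptides initially. Because losses differ among laboratories, run both formats on the same sera, measure r as mixed signal divided by B, and estimate it separately for weak reactors.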